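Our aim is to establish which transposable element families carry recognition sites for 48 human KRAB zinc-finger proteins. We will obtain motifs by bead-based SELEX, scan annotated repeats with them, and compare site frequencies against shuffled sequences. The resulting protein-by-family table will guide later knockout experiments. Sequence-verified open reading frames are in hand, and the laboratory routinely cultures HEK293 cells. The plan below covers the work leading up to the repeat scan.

Most groups would begin by transfecting HEK293 cells and selecting the brightest lysates with clean bands. That would probably leave most of our table empty, because only around one zinc-finger array in six gives a motif from lysate, and failures generally pass both checks. Bacterial translation is poorer still, at around one in ten. Wheat germ extract works for about half, so it will be our starting source.

1. We will clone inserts into an SP6 vector with N-terminal eGFP, adding array-only versions of large proteins.
2. Coupled wheat germ reactions will supply 5 µL per selection per cycle for capture on anti-GFP beads.
3. Only motifs supported by a second assay or a replicate will enter the scan.
4. Failures will be retried in lysate. Any still lacking a motif will be marked undetermined, since this does not show that they ignore repeats.

Source mainly changes whether a motif appears, so confirmed motifs from both sources will be pooled. The size of the advantage is loosely established, and we will check it with matched constructs in our first batch.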